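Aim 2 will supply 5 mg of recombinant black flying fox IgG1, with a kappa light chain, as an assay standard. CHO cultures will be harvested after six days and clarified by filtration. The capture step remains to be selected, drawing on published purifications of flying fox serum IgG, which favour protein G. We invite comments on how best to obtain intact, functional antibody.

The proposed source of guidance concerns a heterogeneous sample, whereas the product is homogeneous. Properties measured across many related molecules are composites, and need not belong to whichever one is later made alone. In this aim, serum IgG is the composite and IgG1 the isolated member. Following those papers would exclude protein A needlessly and commit the project to a typically harsher elution, at pH 2.7.

The aim should state that recombinant black flying fox IgG1 purifies on protein A as well as on protein G, and should justify its resin by subclass and Fc contact residues. Differing preferences among serum subclasses may account for the discrepancy, but this is unproven. Nor have equal yields been established, so promise none.

I recommend specifying protein A, with a wash in 25 mM Tris, 25 mM NaCl, pH 7.4, and elution in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, followed by prompt neutralisation and exchange into PBS. Retain the flow-through, and reserve protein G for the event that substantial intact antibody escapes a column loaded below capacity.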